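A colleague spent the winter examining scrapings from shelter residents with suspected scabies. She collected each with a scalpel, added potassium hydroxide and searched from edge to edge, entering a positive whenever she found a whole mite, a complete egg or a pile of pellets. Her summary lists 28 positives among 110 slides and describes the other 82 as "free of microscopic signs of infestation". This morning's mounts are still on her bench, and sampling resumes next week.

Her search was thorough, but her criteria cannot support that description. They exclude mites severed by the scalpel and shells broken at hatching, which may be all that a slide contains. Up to about a third of positives could be lost, although that figure is too uncertain to use as a correction.

She should study reference images and reread today's mounts at 100×, with two additional categories. Mite fragments cover isolated legs, pieces with mouthparts and body pieces, even those showing only a bristle or spines. Eggshell fragments cover joined V-shaped halves, single boat-shaped halves, slivers and scraps. Slivers and scraps deserve a photograph and another reader, and pellet piles alone need two experienced readers to agree.

From now on she should report positives over slides examined in three ways: with all five categories, with her original three, and without positives based only on slivers or scraps.

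Her winter figure stands as a lower bound. Discarded negatives should read "no whole mites, complete eggs or pellet piles recorded; fragments not recorded separately".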